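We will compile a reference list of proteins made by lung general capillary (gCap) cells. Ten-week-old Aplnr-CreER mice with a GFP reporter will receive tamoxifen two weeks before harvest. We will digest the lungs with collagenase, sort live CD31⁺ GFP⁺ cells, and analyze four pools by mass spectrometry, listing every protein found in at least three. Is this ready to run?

The list takes its name from one cell type, while admission depends on a driver's activity. Drivers often reach into related cells, and once everything is lysed together, a minority's products are credited to the majority. Replication is no protection, since the same minority enters every pool.

Here, arterial and venous proteins could be published as gCap proteins. In sections, about 4% of Aplnr-CreER-labeled cells lie in arteries and veins, including large ones. Imaging may miss the smallest vessels, and sort purity is unmeasured. Finding GPIHBP1 would settle nothing, because labeled venules express that capillary gene too.

Please treat the sort as gCap-enriched and run a pilot first. Within the CD31⁺ GFP⁺ gate, try excluding venous cells with CD157 and selecting Kit-high cells, using fluorescence-minus-one controls. Both stains need validation, so compare parent, retained and rejected fractions for transcripts you did not sort on. Venous Slc6a2 and Amigo2 and arterial Gja5 should fall in the retained cells. If they do not, title the list "gCap-enriched Aplnr-lineage endothelium."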